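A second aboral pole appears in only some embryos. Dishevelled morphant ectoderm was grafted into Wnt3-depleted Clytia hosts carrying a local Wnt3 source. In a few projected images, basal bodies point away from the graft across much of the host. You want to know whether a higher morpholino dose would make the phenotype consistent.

Poorly integrated grafts can form aboral poles and reorient distant cells without any knockdown. Before changing the dose, examine actin side views of uncompressed embryos with basal bodies hidden. Set aside and count grafts showing protrusion, rosettes or smooth rims of elongated cells, then compare flush grafts with matched controls. Core polarity knockdown should reverse aboral neighbours and spare oral and lateral ones, although a nearby Wnt3 source can mask this. Evidence is limited and Dishevelled may differ, so confirm by injecting one blastomere at about the 16-cell stage.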